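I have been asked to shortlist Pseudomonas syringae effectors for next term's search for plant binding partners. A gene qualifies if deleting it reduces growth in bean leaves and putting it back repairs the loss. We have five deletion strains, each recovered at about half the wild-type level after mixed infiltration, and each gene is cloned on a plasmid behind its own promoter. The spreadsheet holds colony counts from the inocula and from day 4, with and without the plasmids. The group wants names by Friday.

A shortlist drawn from these counts could discard good genes. Plasmid rescue can trail a mild defect by a week or more, so anything unrescued on day 4 goes on Friday's list as unresolved.

To settle those, I need plants lasting well into the population plateau. I'll check our wild-type growth curve, but at 5 × 10⁴ CFU/ml in bean I expect to harvest on days 4, 7 and 14. I'm fixing the last as the deciding day now.

Each deletion and its complemented version will compete separately against wild type at 1:1, in three experiments of at least three replicates per harvest. I'll divide the leaf's test/wild-type ratio by the inoculum's and analyze the log of this competitive index, with confidence intervals.

A gene qualifies if the deletion is still impaired and the plasmid significantly raises its index. An index still below 1 means partial rescue, while one tightly around 1 fits full rescue. I'll also check plasmid retention and empty vector.

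This lag is documented for very few effectors, so our own time courses must confirm the timing.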